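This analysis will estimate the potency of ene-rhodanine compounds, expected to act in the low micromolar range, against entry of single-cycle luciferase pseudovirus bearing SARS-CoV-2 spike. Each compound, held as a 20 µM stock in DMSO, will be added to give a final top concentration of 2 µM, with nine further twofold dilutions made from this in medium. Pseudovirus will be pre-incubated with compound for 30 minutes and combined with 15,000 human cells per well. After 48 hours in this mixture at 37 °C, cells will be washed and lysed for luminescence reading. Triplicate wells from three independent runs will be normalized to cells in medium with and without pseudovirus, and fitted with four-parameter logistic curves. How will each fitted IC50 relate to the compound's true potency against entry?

Consider what a cell in your top well experiences. Reaching 2 µM from a 20 µM stock is only a tenfold dilution, so that well contains 10% DMSO. Because you then dilute in medium, the solvent falls with the compound, to 5%, 2.5%, 1.25%, 0.63% and so on. The pseudovirus sits in at least that much for 30 minutes, and the cells stay in it for 48 hours.

Most human lines tolerate roughly 0.5% DMSO for that long, are affected at 1–2%, and suffer severe injury or death at 5–10%. Cells in the top wells will stop growing, round up and detach, and your wash will remove many of them. Luminescence will collapse whether or not entry was blocked. Your controls contain only medium, so normalization will count all of this as inhibition.

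The compounds could also be toxic themselves, since ene-rhodanines can be reactive. That deserves a viability check, but at 2 µM or less it is probably minor beside the solvent. Meanwhile, a compound with a true IC50 of a few micromolar wouldn't reach half inhibition anywhere in this series.

Your fitted IC50s will therefore mostly measure DMSO toxicity and overstate potency. I'd expect convincing, reproducible curves with midpoints clustered at roughly 0.3–0.8 µM, corresponding to 1.5–4% DMSO, even for inactive compounds. Only a compound considerably more potent than that would yield something near its true value. Make stocks at around 10–20 mM, extend the top concentration to about 30–50 µM if solubility allows, and hold DMSO constant at 0.5% or less in every well, including controls. Run viability in parallel, with a pseudovirus bearing another envelope to check specificity. If you already have data from this layout, a matching DMSO-only dilution series will show how much of each curve is solvent.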